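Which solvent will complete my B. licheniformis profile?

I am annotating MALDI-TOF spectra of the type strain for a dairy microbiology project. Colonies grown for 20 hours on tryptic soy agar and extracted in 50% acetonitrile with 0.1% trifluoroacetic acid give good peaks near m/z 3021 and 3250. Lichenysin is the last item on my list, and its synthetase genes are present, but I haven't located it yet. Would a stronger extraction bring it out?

Best answer: The detail that stands out is that you are using the type strain. It can show no lichenysin despite carrying the genes, for reasons that remain unclear. Your two peaks fit lichenicidins, suggesting that the extraction already recovers surface peptides, and no solvent can recover something the cells haven't made.

Obtain an isolate with chemically confirmed lichenysin production and take it through your existing procedure beside yours. Grow both on LB, tryptic soy and glucose–glutamate medium, with several harvests from about 8 to 72 hours. Examine surface extracts and liquid culture supernatants separately, because products divide unevenly between them. The related pumilacidins, for instance, mostly stay with cells. A supernatant peak at 883.4 is probably just bacillibactin. Check any lichenysin candidate against a medium blank and the control's fragmentation pattern.

If the control is negative too, troubleshoot growth and measurement. If it is positive and yours is consistently negative, verify the species by protein fingerprinting and list lichenysin as not detected in those conditions. That leaves trace production possible, and your dairy isolates will need their own measurements.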